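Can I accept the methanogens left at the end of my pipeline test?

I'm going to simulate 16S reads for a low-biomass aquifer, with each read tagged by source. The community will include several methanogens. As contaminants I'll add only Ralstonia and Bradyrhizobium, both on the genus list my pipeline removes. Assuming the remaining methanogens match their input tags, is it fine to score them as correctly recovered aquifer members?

Deleting listed genera and trusting the rest normally has a hole in it: anything unlisted survives, whatever its source. With real aquifer DNA that matters, since methanogens crop up in extraction blanks too, and you would need blanks sequenced with your own reagent lots and archaea-detecting primers.

In your simulation, though, every read's origin is known, and the only contaminants are two listed bacteria. No extraction takes place, and the tags independently confirm where each methanogen came from. Run the filter and score them as correctly recovered.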